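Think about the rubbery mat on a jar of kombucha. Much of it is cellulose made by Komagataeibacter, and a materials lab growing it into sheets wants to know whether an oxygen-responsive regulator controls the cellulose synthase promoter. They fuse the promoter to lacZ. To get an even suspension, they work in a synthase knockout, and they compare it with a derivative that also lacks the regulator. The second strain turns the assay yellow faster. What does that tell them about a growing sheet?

It can't yet tell them much, because neither strain grows a sheet. You may object that both have the same knockout, so it should cancel. But that assumes the regulator has the same effect whether or not the pathway is working. Stop a cell from making its matrix, and you can get a regulatory effect that is barely present otherwise, without touching any other known regulator. Feedback or stress might explain it. The cause is unproven and the evidence is narrow, so for this organism you have to check.

Start with four strains carrying one reporter: wild type, regulator knockout, synthase knockout and double knockout. Underline the first two. They make cellulose, so they are the ones that answer your question.

Next, grow all four at once in still medium, where sheets form. A shaken flask may give another answer.

Harvest everything, mat and liquid, homogenize it, and see whether aliquots agree. For an even suspension, Miller units equal 1000 × (A420 − 1.75 × A550), divided by the product of minutes, milliliters assayed and OD600. With cellulose you may well have fragments left that spoil the density reading. In that case, lyse thoroughly and normalize to total lysate protein for all four strains.

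Now state what removing the regulator does in each background, both as a fold change and in absolute units. Run a two-way ANOVA on log activity. Its interaction term asks whether those fold changes differ.

If the backgrounds match, you may use the convenient strains under these conditions. If only the synthase knockout shows the effect, construct the strains afresh in case of a stray mutation. If it holds up, call it background dependent and make no claim that it operates in sheets.

Finally, if the cellulose producers hardly respond, try deletions and reporters for other matrix components. A sheet can depend entirely on cellulose while this regulator scarcely affects its transcription.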